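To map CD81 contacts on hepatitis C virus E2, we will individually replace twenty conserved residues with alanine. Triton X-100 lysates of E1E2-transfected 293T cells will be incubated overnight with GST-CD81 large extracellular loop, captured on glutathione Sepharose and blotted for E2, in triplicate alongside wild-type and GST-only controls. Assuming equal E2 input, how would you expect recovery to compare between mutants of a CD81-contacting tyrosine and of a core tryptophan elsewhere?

What does my band actually measure? It reports E2 that stays on the beads through washing, which requires both the contacting side chains and the fold that positions them. The CD81 site is assembled from separate stretches of sequence. Removing a contact tyrosine should weaken binding, but removing a buried tryptophan will probably disrupt the fold and weaken it too. So a residue that never touches CD81 could give exactly the result I am hoping for.

Does equal input protect me? It does not, because misfolded E2 remains in the cell, often as disulfide-linked aggregates, and blots perfectly well after denaturation. Those aggregates might also stick to beads and mask a loss, although GST-only controls for each mutant should expose that smaller problem.

I therefore expect both mutants to give much less E2 than wild type, possibly near background, and this pull-down alone cannot distinguish them. I would immunoprecipitate the same lysates with conformation-dependent antibodies whose epitopes lie outside the CD81 site, such as AR1-directed antibodies or the heterodimer-dependent AR4A, and check aggregation on nonreducing gels. Lost CD81 binding with preserved antibody recognition supports a contact, especially for a surface-exposed residue, whereas losing both indicates misfolding.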